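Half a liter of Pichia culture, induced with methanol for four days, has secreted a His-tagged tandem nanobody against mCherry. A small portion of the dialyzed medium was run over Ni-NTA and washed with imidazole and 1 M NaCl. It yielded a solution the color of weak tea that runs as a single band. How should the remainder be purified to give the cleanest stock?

Wash the bound nanobody with 20 column volumes of 1% lauryldimethylamine N-oxide (LDAO), then 30 of plain buffer, before eluting. Methanol-grown Pichia yields a pigment that protein gels overlook. It rides on the nanobody, so both elute together. Its resistance to salt implies more than ionic attraction, which suggests a detergent, although the choice is empirical: LDAO works where Triton X-100 fails. The tag anchors the protein while pigment and then detergent drain away. Evidence covers few nanobodies, so verify recovery, activity and a flat spectrum across 350–500 nm.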